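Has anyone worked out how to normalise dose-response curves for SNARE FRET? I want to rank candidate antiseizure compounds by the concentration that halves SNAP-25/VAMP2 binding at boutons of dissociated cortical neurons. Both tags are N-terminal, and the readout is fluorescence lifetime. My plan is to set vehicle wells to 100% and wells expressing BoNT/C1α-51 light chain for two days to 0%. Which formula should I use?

Anchor 0% to donor-only boutons first. Then calculate percent binding as 100 × (compound − donor-only) ÷ (vehicle − donor-only), using bound fractions at matched acceptor expression. Cleaving syntaxin wipes out shaft FRET in these cells, yet boutons keep close to half their binding. On your scale, a compound would seem to halve binding after removing only about 30%, overstating its potency. Plot the treated wells as toxin-resistant FRET, without calling them release-ready or binary complexes, and rank the compounds by where they cross 50% on the donor-only scale.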